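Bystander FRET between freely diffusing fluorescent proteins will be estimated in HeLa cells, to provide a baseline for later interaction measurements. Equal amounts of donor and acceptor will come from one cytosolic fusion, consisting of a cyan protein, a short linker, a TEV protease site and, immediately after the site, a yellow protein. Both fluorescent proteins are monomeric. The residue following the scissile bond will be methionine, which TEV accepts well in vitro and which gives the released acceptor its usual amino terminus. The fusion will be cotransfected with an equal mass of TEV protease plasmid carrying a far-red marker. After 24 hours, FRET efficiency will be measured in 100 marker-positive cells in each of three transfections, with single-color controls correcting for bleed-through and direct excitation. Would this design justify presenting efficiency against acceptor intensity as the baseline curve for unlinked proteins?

The signal being sought is very small. Transfer between fluorescent proteins requires separations of roughly five nanometers, whereas freely diffusing acceptors at ten micromolar are typically tens of nanometers from a donor. Bystander efficiency at that concentration should be below about one percent, so even a minor competing source could dominate the curve.

Several such sources are adequately handled. Monomeric proteins make direct association unlikely at ordinary expression levels, and the single-color controls correct for bleed-through and direct excitation. Methionine after the scissile bond is compatible with TEV and is not a strongly destabilizing amino terminus, so selective loss of the released acceptor is of little concern.

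The proteins are unlinked, however, only if cleavage is essentially complete, and nothing in the design measures it. The far-red marker shows that a cell received the protease plasmid, without showing how much substrate has been cut. Acceptance of methionine in vitro says little about access to a site between a short linker and a folded protein in the cytosol. Moreover, new fusion is still being made at 24 hours, so even an active protease leaves a standing pool of intact molecules.

If the intact fusion transfers with 30% efficiency and just one tenth remains uncut, it contributes about three percentage points, several times the expected bystander signal. Should the protease fall further behind in cells expressing more fusion, that contribution would rise with acceptor intensity and imitate the very concentration dependence being sought. Measuring 300 cells would only define the biased curve more precisely. Used as a baseline, it would cause real but weak interactions to be dismissed.

The size of the uncut fraction is unknown, but the tolerance for it is so low that the design clearly does not justify the proposed presentation. The baseline should instead be measured with donor and acceptor expressed from separate plasmids. Little is lost by giving up exactly equal amounts, because bystander efficiency depends chiefly on acceptor concentration, which is already being tracked in each cell.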